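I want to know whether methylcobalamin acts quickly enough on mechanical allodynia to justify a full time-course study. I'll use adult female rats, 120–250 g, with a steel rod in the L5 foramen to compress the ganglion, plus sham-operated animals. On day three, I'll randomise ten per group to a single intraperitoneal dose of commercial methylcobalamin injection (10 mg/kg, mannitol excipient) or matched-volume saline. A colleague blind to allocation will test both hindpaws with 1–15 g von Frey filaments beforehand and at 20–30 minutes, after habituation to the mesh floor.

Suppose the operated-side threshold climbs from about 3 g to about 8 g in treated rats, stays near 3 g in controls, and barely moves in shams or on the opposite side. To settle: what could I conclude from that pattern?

A von Frey threshold tells us the force at which a rat withdraws, so it rises with either reduced sensitivity or reduced ability to respond. If the injection did nothing, we would expect about 3 g again, as the saline group shows. That also disposes of handling, injected volume and repeated testing as explanations.

Saline does not match the mannitol, so let's size that. A common formulation contains 0.5 mg methylcobalamin and 50 mg mannitol per millilitre. If ours is similar, we are giving 20 mL/kg and about 1 g/kg mannitol, so we should check the label. Given as a concentrated intravenous bolus, that dose draws water from tissue and might relieve a swollen ganglion. Here, however, it is a roughly isotonic solution, absorbed gradually from the peritoneum, and only part will have entered the blood by 20–30 minutes. We would need substantial decompression against a steel rod to nearly triple the threshold, and the osmotic shift should be small. Mannitol is therefore an unlikely explanation, although this design does not formally exclude it.

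Could the rats just be sluggish? Marked sedation or weakness should raise thresholds in the opposite paw and in shams too. Their stability is reassuring where baselines sit below 15 g, but says little if they are already at the cutoff. Still, methylcobalamin is not a recognised sedative, and impairment sufficient to shift 3 g to 8 g would probably show as altered posture, movement or withdrawal briskness.

We can conclude that this preparation partially relieves compression-induced mechanical allodynia within 20–30 minutes in female rats, most probably through methylcobalamin. That justifies the time-course study, in which we should use a mannitol-matched vehicle and a brief motor check. We have not yet learned the onset, peak, duration or site of action, and an effect this quick would not reflect nerve repair.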